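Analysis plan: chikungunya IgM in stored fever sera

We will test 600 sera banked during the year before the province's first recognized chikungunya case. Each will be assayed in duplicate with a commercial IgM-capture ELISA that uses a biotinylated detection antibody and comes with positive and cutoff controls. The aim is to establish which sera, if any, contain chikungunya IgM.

An archive without IgM and an insensitive assay can yield identical plates. In one kit of this design, the controls develop color without antigen or detection antibody, so they pass when weak detection antibody erases patient signals. What lets them do that? Our best guess is that they are biotinylated IgM, linking the capture antibody straight to streptavidin.

Every plate will therefore carry an independently confirmed chikungunya IgM serum, and we will initially try a weak, reproducibly positive one. If it is not positive, that plate's negatives will be withheld and repeated with a different lot or assay.

Since one serum can pass in a kit that misses most positives, each lot will first be screened with nine known sera: one negative and eight positives spanning weak to strong. We will not estimate sensitivity from so few.

To check our own kit's controls, we will run them beside the weak serum with complete reagents, then omit antigen and detection antibody in turn.

A serum will enter the analysis as negative only if its lot, its plate's kit controls and the independent serum all passed.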